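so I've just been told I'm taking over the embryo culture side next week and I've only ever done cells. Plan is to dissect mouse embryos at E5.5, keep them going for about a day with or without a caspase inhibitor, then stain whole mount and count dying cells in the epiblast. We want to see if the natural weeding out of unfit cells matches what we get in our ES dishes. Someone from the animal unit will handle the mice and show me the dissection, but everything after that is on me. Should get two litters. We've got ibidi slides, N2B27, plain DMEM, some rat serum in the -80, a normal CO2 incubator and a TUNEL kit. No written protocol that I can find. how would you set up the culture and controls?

I'd use N2B27 in your normal incubator at 37°C and 5% CO2 for 16 to 24 hours. Rat serum is unnecessary for this window, and N2B27 makes comparison with your ES dishes easier. Avoid culturing in plain DMEM, which lacks proline and may let unfit cells survive by keeping their protective stress response on. This may not hold everywhere, so if you change medium, compare death counts with littermates in N2B27.

Dissect in warm M2 or HEPES-buffered DMEM, removing Reichert's membrane but keeping the visceral endoderm intact. Transfer by pipette into 250 µl of pre-equilibrated medium per well of an eight-well ibidi slide, ideally uncoated to limit attachment. Keep embryos apart and fill spare wells with PBS.

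Split each litter between 100 µM Z-VAD-FMK and matched DMSO, at most 0.5%. Fix two or three immediately to reveal any death caused by culture. Expect six to eight embryos per litter, so treat this as a pilot and ask for practice embryos.

Fix in 4% PFA for 20 to 30 minutes, permeabilise in 0.5% Triton for 30 minutes, then run TUNEL, with Oct4 and DAPI to identify the epiblast. Include DNase-treated and no-enzyme controls. Transfer under the dissecting scope using BSA-rinsed tips, as these embryos are easily lost.

Take confocal stacks at 1 to 2 µm steps and score blind, normalising to epiblast cell number and counting cavity debris separately. Controls should have elongated and cavitated. Less TUNEL with inhibitor only shows caspase dependence, so to argue that unfit cells were spared, also stain for a loser marker from your dishes, such as low phospho-S6.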